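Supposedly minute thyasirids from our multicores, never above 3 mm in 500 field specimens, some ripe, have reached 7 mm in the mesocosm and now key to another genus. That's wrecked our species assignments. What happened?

Most likely they are the same species, and 3 mm was never its full size. Ripeness does not mean growth has finished, and thyasirid outline and posterior folds can change with size, so some generic characters partly describe how big an animal is. They may be stunted or short-lived in the field, but even with 500 specimens, narrow cores could miss large ones that are sparse, patchy or below the sieved layer.

There are two other possibilities. Your field material could mix a truly minute species with juveniles of a larger one, or a larger species could have come in unnoticed with the mesocosm sediment. I would check in this order.

1. Trace the growth lines at 2 to 3 mm on the large shells. If those outlines match your field specimens, growth is the likely explanation.

2. Compare prodissoconch size and sculpture between large animals and ripe field specimens, since these do not change with growth. A consistent difference suggests two species. Count demibranchs too, remembering that the second can develop late.

3. Sequence 28S and COI from five to ten of each, including ripe small animals. Matching sequences would strongly support one species, and 28S is useful because COI can amplify poorly in thyasirids.

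4. Look for large shells, perhaps under another name, in local trawl samples that dug deeply, and sieve deeper core layers separately.

Meanwhile, keep your original assignments under a provisional code, report 3 mm only as the largest collected, and save a size series in 95% ethanol. If it is one species, your counts stand for the layers sieved, but the name and description need revisiting, ideally with a specialist and the type material.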